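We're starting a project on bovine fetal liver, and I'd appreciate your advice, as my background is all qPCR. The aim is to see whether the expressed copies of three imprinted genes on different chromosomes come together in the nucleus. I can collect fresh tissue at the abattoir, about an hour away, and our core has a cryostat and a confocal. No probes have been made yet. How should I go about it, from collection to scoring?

Use three-colour RNA FISH against introns, which marks the transcribing copies without needing parental genotypes.

1. Confirm expression by qPCR, and check that each gene is imprinted in bovine fetal liver.
2. Order 32 to 48 labelled 20-mers per gene against repeat-masked introns. Choose orange, red and far-red dyes your confocal can separate, since liver autofluoresces in green.
3. Fix at the abattoir, because nascent RNA disappears quickly. Put 3 mm slices into RNase-free 4% formaldehyde, recording the delay and crown-rump length. Collect at least three similarly aged fetuses.
4. Fix overnight at 4°C, sink in 30% sucrose, freeze in OCT and cut 15 µm sections.
5. Permeabilise in 70% ethanol and hybridise overnight at 37°C in 10% formamide hybridisation buffer. Pilot one gene with an RNase control, expecting one nuclear spot. If it is too dim, try HCR amplification.
6. Take stacks with a 60x oil objective at 0.2 to 0.3 µm steps, correcting colour shifts with beads.
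7. For each gene, follow RNA imaging with DNA FISH on a few sections, checking that spots lie within about 1 µm of an allele. Intron signals usually do, but some RNAs, such as H19, can form one neat spot away from the gene. If many are distant, use a validated, tightly linked imprinted gene instead.
8. Measure 3D distances in about 200 intact, expressing nuclei per fetus, setting a contact cutoff beforehand, such as 0.5 µm.

Compare against similarly expressed non-imprinted genes and randomised positions that preserve distance from the nuclear edge, since active genes share space anyway. Score hepatocytes separately from the abundant blood precursors, whose small nuclei make everything look closer.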